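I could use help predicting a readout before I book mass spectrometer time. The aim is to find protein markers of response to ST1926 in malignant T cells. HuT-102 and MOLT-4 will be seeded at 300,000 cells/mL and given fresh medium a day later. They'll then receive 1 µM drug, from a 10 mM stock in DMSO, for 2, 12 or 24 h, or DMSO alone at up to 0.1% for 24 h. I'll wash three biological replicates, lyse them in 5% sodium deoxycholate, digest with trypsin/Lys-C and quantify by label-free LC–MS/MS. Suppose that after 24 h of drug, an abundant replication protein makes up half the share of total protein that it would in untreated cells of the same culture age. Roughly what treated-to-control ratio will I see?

Label-free proteomics compares a protein's peptide intensities between separate runs. Because you inject equal amounts of digest and normalise the overall signal, it effectively measures each protein's share of total protein. A drop in cell number or protein yield after treatment is therefore removed from the comparison. An abundant protein usually provides many peptides well above background, and label-free measurements largely avoid the ratio compression seen with isobaric tags.

Replication proteins do vary as cultures grow denser and use up their medium, so the age of the control matters. Here, your 24 h drug and 24 h DMSO samples share the same seeding, feeding and harvest times, so that effect cancels. The drug brings 0.01% DMSO, and even 0.1% in the control is unlikely to shift this protein appreciably.

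You should see a treated-to-control ratio of about 0.5 at 24 h, or a log2 fold change near −1. Allowing for ordinary variation across three replicates, roughly 0.4 to 0.6 would be a reasonable expectation.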